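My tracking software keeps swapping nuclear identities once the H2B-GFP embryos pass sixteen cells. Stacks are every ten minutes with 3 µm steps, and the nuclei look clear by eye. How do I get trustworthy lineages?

I would shorten the interval to five minutes or less. Beyond sixteen cells, crowded nuclei and newly divided daughters can move far enough in ten minutes to be linked to a neighbour, however clear they look.

1. Check the segmentation at a few swaps. If nuclei are merged or missed, fix that first, using 3D StarDist or Cellpose and steps of about 2 µm. Confirm the voxel dimensions too, since a wrong z spacing distorts every distance.
2. If many identities swap at once, the embryo is probably rolling or drifting. Register the stacks before tracking, and use microwells next time.
3. Use a tracker that allows divisions, such as TrackMate's LAP tracker with splitting enabled. Start with a linking distance of about one nuclear diameter and gap closing of one frame.
4. Inspect every division, for which Mastodon is convenient. Tracking backwards often helps, and sudden jumps or implausibly short cell cycles flag errors.
5. Halve the exposure per stack when you double the frame rate, and check that embryos develop as well as unimaged controls. If they suffer, image quickly only during the waves of division, or move to a light sheet.

Your existing movies may well be rescued by registration and manual correction. Have a colleague trace a couple of embryos independently, and exclude any branches that remain ambiguous.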